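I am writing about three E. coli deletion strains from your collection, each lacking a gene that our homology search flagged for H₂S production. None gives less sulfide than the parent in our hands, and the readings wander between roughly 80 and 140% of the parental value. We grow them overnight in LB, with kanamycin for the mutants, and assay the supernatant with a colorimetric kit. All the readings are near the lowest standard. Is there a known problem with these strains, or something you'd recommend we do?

Most likely the strains are fine and the assay has too little sulfide to measure. Near the lowest standard, 80 to 140% of the parent can easily be noise, so these results don't yet tell you whether the genes matter. I'd work through the following in order.

1. Raise the signal. LB supplies little free cysteine, and aerated overnight cultures lose sulfide to evaporation and oxidation. Grow all strains without kanamycin, as the deletions are stable, to an OD600 of about 0.5. Add 1 to 2 mM fresh L-cysteine and incubate in sealed tubes for 2 to 4 hours.
2. Preserve the sulfide. Sample straight into zinc acetate and assay by methylene blue, keeping the precipitate, which holds the sulfide. Normalize to OD, and make fresh standards in the same medium because cysteine can interfere.
3. Allow for redundancy. Several E. coli enzymes release sulfide from cysteine, so single deletions often change little. If a strong signal still shows no difference, try a cyuA mutant, combined deletions or overexpression of each candidate. Check the annotations too, as searches for cystathionine β-synthase often return cysK and cysM. Their enzymes consume sulfide to make cysteine, so deleting them may even raise H₂S. Confirm any reproducible rise by complementation.
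4. Confirm each deletion by PCR with flanking primers, and send us the strain numbers and results if any looks wrong.

The quickest first test is to hang lead acetate paper above the parent with and without cysteine, alongside uninoculated medium. Clear darkening with cysteine means you have workable conditions.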